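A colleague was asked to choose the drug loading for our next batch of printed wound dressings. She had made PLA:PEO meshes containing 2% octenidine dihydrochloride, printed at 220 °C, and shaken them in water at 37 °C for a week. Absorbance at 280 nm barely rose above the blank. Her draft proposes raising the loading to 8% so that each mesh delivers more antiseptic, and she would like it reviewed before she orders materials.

The order should wait, because these readings cannot support a loading decision. The purchased salt dissolves in water, but printing at 220 °C can leave it sparingly soluble while still antimicrobial. A mesh that gives up almost nothing to water may release most of its load into surfactant solution. If solubility is the limit, adding drug will achieve little.

She should put some drug through the same heating as the meshes, including extrusion, and measure its solubility at 37 °C in 2 wt% Tween 20. She should then repeat the release test in that medium, starting with 20 mL per mesh and ensuring that the volume is at least 3 × drug load / heated-drug solubility. Standards in each medium and drug-free mesh blanks are needed at 280 nm.

High release would implicate the water. Low release, with drug recoverable from the spent mesh, would implicate the polymer. Since Tween probably overstates wound delivery, parallel runs in water and simulated wound fluid should inform the final loading. Evidence for the heating effect is limited, so she should also compare heated and unheated powder in water.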